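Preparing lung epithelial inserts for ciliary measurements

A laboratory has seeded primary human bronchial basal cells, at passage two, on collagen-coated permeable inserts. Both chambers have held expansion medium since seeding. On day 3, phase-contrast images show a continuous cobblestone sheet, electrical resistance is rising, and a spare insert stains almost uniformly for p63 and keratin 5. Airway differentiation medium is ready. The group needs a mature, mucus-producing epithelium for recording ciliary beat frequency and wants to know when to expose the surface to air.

These cultures should be air-lifted now, at confluence, in the usual way.

Confluence can be too early when a desired population still has to accumulate under liquid. That happens in primary fetal alveolar cultures in small-molecule medium, where HTII-280+ type II cells build up after the sheet closes. Those cultures benefit from 7–14 days of submersion before air exposure. The cells here, however, are bronchial basal cells. The progenitors needed for the finished tissue already cover the membrane, and there is no type II population to wait for. Air exposure promotes their differentiation, whereas prolonged submersion generally suppresses the formation of ciliated cells.

1. Inspect the whole membrane, including its rim. Give any insert with gaps another day or two to close.
2. Record baseline resistance. Subtract the reading of a coated, cell-free insert and multiply by membrane area to obtain a value in Ω·cm².
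3. Aspirate both chambers without touching the cells. Add differentiation medium to the basal chamber only, using the volume specified for the insert.
4. Replace the basal medium every two to three days. Remove any liquid that seeps onto the surface, and examine persistently flooded inserts for holes.
5. Once mucus appears, wash the surface gently with warm buffered saline about once a week, removing the wash completely.
6. Allow about three to four weeks at the interface. Confirm differentiation on spare inserts by staining acetylated tubulin for cilia, MUC5AC for goblet cells, and ZO-1 for junctions.
7. Record high-speed video from several fields per insert. Keep the temperature and the interval since washing constant, because both can affect the measured beat frequency.

Donors differ in how quickly they produce cilia, so use the staining and visible beating to choose the recording date. No additional submerged phase is needed.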